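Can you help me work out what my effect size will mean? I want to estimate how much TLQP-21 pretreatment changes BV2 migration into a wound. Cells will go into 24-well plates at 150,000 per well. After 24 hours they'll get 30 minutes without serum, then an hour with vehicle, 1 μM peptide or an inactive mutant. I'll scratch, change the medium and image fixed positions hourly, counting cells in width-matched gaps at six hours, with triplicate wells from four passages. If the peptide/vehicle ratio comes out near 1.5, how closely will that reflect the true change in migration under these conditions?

Your count responds to any cell lying in the gap at six hours, so it depends on how readily cells crawl, how many are available at the edges, and whether any arrive without crawling.

Division or survival could change the supply of cells. However, BV2 cells double in very roughly a day, giving about 20 to 25% growth over the seven hours from treatment to counting. If the peptide had no effect on movement, even doubling that division rate would give a ratio of only about 1.2, and such an immediate acceleration is implausible in an already fast-growing line. For survival to explain 1.5, about a third of the vehicle cells would have to be lost and the peptide would have to rescue them all. Such brief serum deprivation is unlikely to do that.

BV2 cells also attach loosely, so some dislodged cells could settle in the gap. With no migration effect, that would add similar counts to each group and leave the ratio near one. With a real effect, it would shrink the ratio slightly: if settlers made up a tenth of the vehicle count, an observed 1.5 would correspond to about 1.56. Your medium change removes most floaters, and the hourly images will show whether cells advance from the edges or suddenly appear mid-gap.

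I would therefore take a ratio near 1.5 as a fair estimate that pretreatment sends about 50% more cells into the wound over six hours, with these biases probably smaller than your variation between passages. A mutant result near vehicle would support a sequence-specific effect. The figure describes net entry into the wound, which can reflect faster movement, better direction or more cells moving.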